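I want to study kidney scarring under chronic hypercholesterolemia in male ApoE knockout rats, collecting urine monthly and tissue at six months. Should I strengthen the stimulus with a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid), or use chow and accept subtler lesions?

Your first option stacks two interventions on one pathway, increasing delivery while removal is disabled. Each may be tolerable alone, yet together they can overwhelm an animal, because it cannot compensate.

Here the food delivers extra lipid and the knockout hinders its clearance. You could end up with no chronic kidney data, since that diet can kill all ApoE knockouts within a fortnight, even though wild-type rats live on it for months. Death is abrupt and seems to come from pulmonary edema, probably following lipid overload. Not every lab sees this, so tolerance needs checking locally.

Choose chow, on which these rats are already hypercholesterolemic. Should you need more injury, test a milder diet, perhaps a cholate-free Western formula, in a few knockouts for at least four weeks. Follow their lipids, observe them twice daily, and euthanize any with labored breathing. Keep the main cohort on chow until you know the outcome.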